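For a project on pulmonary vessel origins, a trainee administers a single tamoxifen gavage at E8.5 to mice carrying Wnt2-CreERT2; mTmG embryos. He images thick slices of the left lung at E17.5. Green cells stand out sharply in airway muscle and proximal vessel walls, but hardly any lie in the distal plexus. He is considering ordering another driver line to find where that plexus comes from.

**1. Which mouse should he order first?**

He needs R26R-EYFP. Despite sharing mTmG's locus and fluorescing more weakly, it can mark upwards of ten times as many Wnt2 descendants.

**2. How could his sharp images mislead him?**

They show only descendants whose reporter recombined. Inefficient switching can leave a related compartment looking unrelated.

**3. How can he tell whether that happened?**

He should induce littermates bearing either reporter, boost sections with anti-GFP, and compare both total labeling and the proportion of labeled cells that are distal endothelium.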